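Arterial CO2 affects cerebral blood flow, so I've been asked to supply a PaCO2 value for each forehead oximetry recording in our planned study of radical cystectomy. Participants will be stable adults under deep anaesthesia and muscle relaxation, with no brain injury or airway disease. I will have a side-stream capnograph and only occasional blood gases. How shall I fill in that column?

Ordinary end-tidal values would run about 5 mm Hg low through dead-space dilution. After each recording, if the circulation allows, I'll request 10 breaths per minute, an inspiratory-to-expiratory ratio of 1:2 and a 10-second end-inspiratory hold. I'll read the end of the first 4-second exhalation, then have the settings restored. This erases the average deficit, landing 1–2 mm Hg above pre-hold PaCO2, without proving dead space has gone. That value goes in my column. If a patient is unstable, or being 8 mm Hg wrong would change treatment, we draw blood.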